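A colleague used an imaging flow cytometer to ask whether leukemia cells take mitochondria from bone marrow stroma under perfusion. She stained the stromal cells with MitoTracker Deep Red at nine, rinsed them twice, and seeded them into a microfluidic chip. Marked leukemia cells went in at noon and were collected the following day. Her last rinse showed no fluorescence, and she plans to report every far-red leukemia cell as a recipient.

Rinsing and mixing on the same day removes extracellular dye but leaves donors that are still leaking. A clean final rinse says nothing about this later release, which can label the leukemia cells' existing mitochondria.

She should rerun the chip with stroma stained a day earlier, washed five times, kept attached in dye-free medium for about 24 hours, and washed twice after detachment. That timing rests on limited microscopy evidence, so she should check on her cytometer that filtered medium, conditioned by those donors for the assay's duration, leaves recipients unstained.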